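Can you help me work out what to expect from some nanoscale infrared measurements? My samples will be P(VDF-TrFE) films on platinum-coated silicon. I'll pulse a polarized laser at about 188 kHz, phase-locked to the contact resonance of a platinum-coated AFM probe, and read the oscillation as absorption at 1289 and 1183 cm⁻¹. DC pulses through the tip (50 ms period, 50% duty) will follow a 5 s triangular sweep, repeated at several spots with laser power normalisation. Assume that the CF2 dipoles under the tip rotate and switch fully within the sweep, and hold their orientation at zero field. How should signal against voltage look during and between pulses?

We normally read AFM-IR on passive polymers, where expansion simply follows absorbed heat. Our film is also piezoelectric and pyroelectric, so could bias fake a loop? Heating a biased film can modulate its electromechanical strain, but we estimate roughly 10⁻⁵ per kelvin against thermal expansion of 10⁻⁴. That could tilt the curves without dominating them.

Electrostatic forces and injected charge could also shift the contact resonance. However, the pulses repeat at 20 Hz, far below 188 kHz, and ringing dies in roughly a millisecond or less, well within each 25 ms window. With tracking settled, residual gain changes should move both bands together, unlike rotation.

Absorption follows the squared projection of the transition dipole on the largely vertical optical field under the tip. The 1289 cm⁻¹ transition lies along the CF2 dipole, while the 1183 cm⁻¹ transition is perpendicular to it.

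We therefore expect butterfly loops of opposite sense. The 1289 signal dips near each coercive voltage as dipoles pass through tilted orientations, then recovers to about the same level at either polarity, while 1183 peaks at those voltages. Because orientation holds at zero field, the loops between pulses should resemble those during pulses, with less field-induced slope.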